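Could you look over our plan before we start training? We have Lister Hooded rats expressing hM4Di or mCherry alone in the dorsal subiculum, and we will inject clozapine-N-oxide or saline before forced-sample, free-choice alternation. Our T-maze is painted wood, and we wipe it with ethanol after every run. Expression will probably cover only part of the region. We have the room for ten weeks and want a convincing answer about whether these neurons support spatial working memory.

The most valuable change is to add a pretrained condition in which the maze rotates between sample and choice. With incomplete silencing, a rat may keep scoring well by avoiding the arm whose paint or joints it just encountered. Ethanol only reduces odor, whereas rotation makes all cues within the maze unreliable together.

First, build a symmetrical cross maze on a turntable, because turning your T would also move the start. Block north, and hang prominent landmarks around the room.

Train for about twelve standard sessions of eight trials. Add at least four drug-free rotation sessions before testing that version. Each rotated trial goes like this.

1. Start the rat from south and force it east or west for a reward.
2. Lift it out and turn the maze 90° or 180°, clockwise or counterclockwise. Balance angle, direction and sample side, with at most two identical values in a row. If you always use 180°, rats can learn to revisit the same physical arm.
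3. Block whichever arm now points north, open both goals, and bait only the room location opposite the sample.
4. Release from south, after about 10 seconds if you can, and score by room location.

Use the same delay and handling on standard trials. Test both virus groups on both versions under ligand and saline, counterbalancing drug order and ideally task order.

Check that baseline accuracy and running times are comparable and that controls remain well above 50% with rotation. Then test virus by drug within each version. You need the three-way interaction with task to claim a rotation-specific deficit, and Bayes factors to distinguish sparing from an inconclusive result.

Support for this comes from one laboratory, and task order or difficulty may contribute to the benefit. Directional cues also remain available, so a deficit would not specifically implicate landmark use.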